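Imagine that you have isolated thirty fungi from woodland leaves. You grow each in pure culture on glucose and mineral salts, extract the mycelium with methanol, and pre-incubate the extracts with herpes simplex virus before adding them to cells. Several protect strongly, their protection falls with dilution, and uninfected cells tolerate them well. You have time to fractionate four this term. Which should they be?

Ask what actually went into the solvent. Had it been the leaves themselves, you would expect pheophorbide A, which forms from chlorophyll. Traces can account for all of an extract's protection against an enveloped virus, even after incubation in darkness. You would then measure the pigment, predict its effect from a pure-compound curve in the same assay, and favor extracts that beat the prediction. Laboratories disagree about how much it matters, so check that for yourself whenever you screen green tissue.

But you extracted fungi raised on sugar and salts. Fungi make no chlorophyll, and that medium supplies none. Their having once lived on leaves changes nothing, and you have no pigment contribution to subtract.

So choose in the ordinary way. Confirm the dilution curves in independent runs, estimate the concentration giving half protection, and compare it with the concentration that harms uninfected cells. Take the four most potent extracts with a comfortable margin between those values, and follow their activity through each separation.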